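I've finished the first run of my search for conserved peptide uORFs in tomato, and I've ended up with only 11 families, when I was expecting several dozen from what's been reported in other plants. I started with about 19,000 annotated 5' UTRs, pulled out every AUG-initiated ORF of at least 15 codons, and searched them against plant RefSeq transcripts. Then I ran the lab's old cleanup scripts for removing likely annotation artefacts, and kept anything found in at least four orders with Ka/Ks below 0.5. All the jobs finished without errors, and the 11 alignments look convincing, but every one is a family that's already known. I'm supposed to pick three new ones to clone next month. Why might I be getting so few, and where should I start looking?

My best bet is that the old cleanup scripts are discarding real families. Filters that remove uORFs resembling annotated proteins can catch true ones, because RefSeq sometimes annotates them as proteins, and splice variants can fuse them to the main ORF, even in distant species.

Take 20 or 30 published conserved uORFs with tomato homologues that you missed, and find the step where each disappears. Count total survivors at each step too. If they vanish during cleanup, read the rule and inspect the hits that triggered it, then make it flag candidates instead of deleting them. For fusions, set aside candidates fused in 30% or more of homologous transcripts (minimum ten), checking that known regulators survive. Those just below are unresolved but worth testing. Check for outdated accession or taxonomy lookups, which can fail silently.

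If they were never extracted, suspect missing or truncated leaders. Extend these with RNA-seq or a newer annotation, include all isoforms, and lower the minimum to 10 codons.

If they lack homologues, the search is probably too strict for short peptides. Use tblastn with word size 2, low-complexity masking off, an E-value of 10 or more (up to 2000) and thousands of targets, then require hits to lie upstream of a homologous main ORF. If they fail Ka/Ks, check the codon alignments before relaxing the cutoff.

Once most controls come through, rerun everything. Widely conserved families are the likeliest to be known already, so your three new ones may come from a search restricted to asterids or Solanales.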